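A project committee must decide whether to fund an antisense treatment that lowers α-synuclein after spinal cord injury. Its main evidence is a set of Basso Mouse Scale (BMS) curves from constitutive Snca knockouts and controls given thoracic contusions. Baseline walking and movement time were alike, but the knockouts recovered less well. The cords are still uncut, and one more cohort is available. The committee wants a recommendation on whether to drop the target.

Stepping requires both surviving circuits and enough drive to operate them. Write this schematically as BMS = f(S, D), where S is spared circuitry and D is drive. The funding decision concerns S, but the curves rank S only if D is comparable between groups.

Lifelong loss of α-synuclein alters dopamine release. Intact mice compensate, but contusion probably increases their reliance on descending dopamine. Knockouts can therefore score about two points lower even with more spared axons, and normal baselines, shams and activity cannot exclude this.

To separate the terms, change D while S stays fixed. A direct receptor agonist bypasses release, and axons cannot regrow in minutes. Thus Δ = BMS after injection − BMS before injection reveals capacity already present. Use the remaining cohort as follows.

1. Build the recovery curve from drug-free scores before surgery, on days 1 and 3, and weekly from day 7.
2. On days 7 and 14, score both genotypes, then inject the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally, or vehicle by random assignment. Pilot 0.1 to 2 mg/kg if the model differs from a 75 kdyn contusion.
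3. Have the same blinded raters rescore after 15 minutes, recording plantar stepping (BMS of at least 4).
4. Measure movement time over 10 minutes with and without drug.
5. Test Δ for a genotype-by-treatment interaction.
6. Estimate S separately by counting axons and neurons to about 600 µm from the epicentre, analysed by sex.

A transient, knockout-specific gain without increased activity points to weak drive. Equal gains suggest general facilitation, while no gain leaves damage, dosing and other transmitters unresolved. Support for this test is limited, so include similarly low-scoring controls to check for unequal room to improve.

The committee should not drop the target on these curves alone. Rescue would prove neither dopamine deficiency nor therapeutic benefit, so full funding should depend on testing temporary suppression after injury, which may avoid the knockout's weakness.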